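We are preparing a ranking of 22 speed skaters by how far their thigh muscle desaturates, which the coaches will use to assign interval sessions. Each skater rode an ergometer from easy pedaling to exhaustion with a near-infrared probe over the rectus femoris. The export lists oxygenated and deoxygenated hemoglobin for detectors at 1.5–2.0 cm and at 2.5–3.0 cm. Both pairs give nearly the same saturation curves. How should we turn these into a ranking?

A ranking requires that differences between skaters come from muscle, so start with how the signal arises.

The instrument uses the slope of log amplitude against distance. A thin absorber such as pigment multiplies each amplitude A by roughly the same factor k. Since log(kA) = log k + log A, the intercept moves and the slope barely changes.

Millimeters of fat do not cancel, because they occupy part of the sampled volume. In a simplified picture, with w as muscle's share of the sampled hemoglobin:

measured saturation ≈ w × muscle saturation + (1 − w) × fat saturation.

At rest the two saturations are similar, hiding the mixture. During exercise fat changes less. If w stays roughly constant:

measured fall ≈ w × muscle fall + (1 − w) × fat's smaller fall.

Thicker fat lowers w for both pairs. They can therefore agree while both understate the fall, even in lean skaters. This reasoning gives the following checks.

1. Measure every skater's adipose thickness at the probe site.
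2. For each pair, add the oxygenated and deoxygenated forms, including myoglobin: HbT = HbO + HbR. Then SmO2 = 100 × HbO/HbT.
3. Subtract SmO2 at exhaustion from SmO2 during easy pedaling. Starting from rest may add changes in geometry and blood flow.
4. Calculate 100 × (HbT_long − HbT_short)/HbT_short. Muscle holds more hemoglobin than fat, so a positive value suggests layering.
5. Most importantly, plot and fit fall = a + b × thickness for each pair, reporting b with its confidence interval. A negative slope supports dilution, although sex or fitness might explain it. A flat slope is inconclusive with few skaters or similar thicknesses.

If falls depend on thickness, call them probably attenuated and account for thickness before ranking anyone. Without thickness measurements, fat's contribution is unknown. The supporting evidence is limited and correlational, and these equations supply no correction factor for recovering true muscle saturation.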